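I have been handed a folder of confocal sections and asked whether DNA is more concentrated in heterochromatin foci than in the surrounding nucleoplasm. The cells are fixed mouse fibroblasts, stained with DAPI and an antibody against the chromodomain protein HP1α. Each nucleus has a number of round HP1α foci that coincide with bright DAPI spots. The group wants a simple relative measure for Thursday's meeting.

Is there any reason to distrust DAPI here? I would distrust it in the Pdd1p bodies of developing Tetrahymena macronuclei, which look dim although intense anti-DNA antibody staining suggests concentrated DNA. Those call for the antibody, backed by in situ hybridization.

These foci are mouse chromocenters, however, and they are DAPI-bright, so that reversal is absent. I will use the existing images, outline foci from HP1α, and divide their background-subtracted mean DAPI intensity by that of the nucleoplasm, excluding nucleoli. As usual, I will label the result relative DAPI staining, since AT-rich satellite DNA contributes to the brightness.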